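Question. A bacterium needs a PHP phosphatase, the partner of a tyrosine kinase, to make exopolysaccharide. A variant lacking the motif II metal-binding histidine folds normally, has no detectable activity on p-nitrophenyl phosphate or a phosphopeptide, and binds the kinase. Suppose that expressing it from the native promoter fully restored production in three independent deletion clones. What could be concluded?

Model answer. The tempting inference equates undetectable activity in one assay with none in the organism. Yet suppression is often incomplete, and living systems can respond strongly to what is left. Supposedly silent transgenes for some Wnt signals kill developing flies, probably because a trickle of expression is enough.

Here the trickle would be dephosphorylation of the kinase, which neither assay measures. It could restore production and make an essential reaction appear irrelevant. Binding does not decide the matter, since both an enzyme and a scaffold would bind.

We could conclude only that the histidine is dispensable. Such a variant can be inactive on both artificial substrates and still dephosphorylate the kinase about as well as wild type in an endpoint assay, although how commonly is unknown. To go further, replace the motif III catalytic arginine with alanine, and verify that prolonged incubation leaves kinase phosphorylation at the no-enzyme level while wild type removes it. Complement with that mutant, checking folding and abundance. If it fails to rescue, catalysis is probably required. If it rescues while the kinase remains hyperphosphorylated in cells, a noncatalytic role is supported.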